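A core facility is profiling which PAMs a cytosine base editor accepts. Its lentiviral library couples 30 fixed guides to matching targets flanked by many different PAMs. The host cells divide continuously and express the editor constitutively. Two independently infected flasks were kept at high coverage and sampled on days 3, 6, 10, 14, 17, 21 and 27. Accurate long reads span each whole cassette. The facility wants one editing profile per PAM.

Question 1: Why might the final sample give a poor profile, given that edits are irreversible?

Answer: Any growth cost of the editor favors cells that barely edit, and large populations do not prevent this. From approximately day 21, editing can shrink and flasks can disagree, so a usable PAM may appear weak.

Question 2: Which samples should be used?

Answer: Start from days 10–17, but verify them, since this guidance derives from just one cell line. Among constructs with 100 or more reads in every compared sample, track mean C-to-T editing at positions 4–8 and correlations across flasks and days. Accept successive days that are near maximal and concordant, including later ones if nothing deteriorates.

Question 3: How do those samples become a profile?

Answer: Separately for each flask, construct and position, divide all edited reads from accepted days by all reads from those days. Count only correctly paired cassettes, which the long reads identify, so no further recombination correction is needed. Compare flasks by correlation and mean squared difference, merge them, and average by PAM.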